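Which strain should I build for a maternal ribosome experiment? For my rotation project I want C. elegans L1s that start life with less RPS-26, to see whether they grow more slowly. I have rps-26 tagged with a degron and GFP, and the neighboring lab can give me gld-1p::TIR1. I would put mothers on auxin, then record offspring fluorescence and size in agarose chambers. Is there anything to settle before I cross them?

The usual move is to take whichever germline TIR1 is handy, but that can leave you filming undepleted offspring. A gld-1p line leaves hatchling RPS-26 unchanged even when mothers are raised on 1 mM auxin. With sun-1p::TIR1, hatchlings have less of it and grow more slowly at first. This rests on one line per driver and different auxin regimens, so another gld-1p insertion might work, but I would build the sun-1p strain.

Keep mothers well fed at 25°C and auxin-free until L4. Give them 24 hours on 250 µM IAA, collect embryos, and let those hatch off auxin. Compare with untreated mothers of that very strain, since ribosomal tags make worms slightly smaller.

Measure GFP per pixel in plenty of newly hatched larvae, looking for a fall of about a tenth. Take a frame every 10 minutes and calculate growth from roughly 2.5 to 6 hours after hatching, because both protein and growth mostly recover during L1. Get sun-1p, and confirm the fall before you read anything into the growth curves.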